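A haematologist would naturally expect an analyser that classifies cells in whole blood to classify them after gentle isolation too. But some machines identify neutrophils by a stored enzyme, and isolation makes the cells discharge it. The depleted ones get called monocytes, and the neutrophil count drops.

Now take cultured axons starved of nerve growth factor. The drug jasplakinolide preserves the regular spacing of their spectrin skeleton, yet some stretches lose spectrin altogether, and nobody knows why. Examine only what stains, and you overrate the protection. These cases needn't share a mechanism to share an error: the treatment removes the label from part of what we meant to score.

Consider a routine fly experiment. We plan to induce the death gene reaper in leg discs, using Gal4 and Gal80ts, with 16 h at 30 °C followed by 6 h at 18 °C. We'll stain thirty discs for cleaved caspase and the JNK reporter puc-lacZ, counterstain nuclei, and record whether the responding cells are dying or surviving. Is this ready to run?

Look at how responders get into that record. They have to keep a label through a destructive treatment, and whatever loses it drops out. The reporter is our enzyme or our spectrin, and cells late in apoptosis could be our depleted neutrophils or bare stretches. We might announce that JNK is exclusively a survivors' response. And while a counterstain can rescue an overlooked axon, it can't reveal a cell's earlier signalling.

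For reaper in leg discs, this remains a suspicion. For hid in wing discs, this long schedule does strongly reduce puc-lacZ in dying cells, probably through the death process. There, a 6 h pulse with 6 h of recovery labels both populations, although the pulse alone is too early to show much. So first run a 6 h pulse, sampling at 0, 6, 12 and 24 h of recovery, beside the original schedule and shifted controls lacking reaper. If dying cells stain only after the shorter pulse, adopt it, with the recovery time that shows them best.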